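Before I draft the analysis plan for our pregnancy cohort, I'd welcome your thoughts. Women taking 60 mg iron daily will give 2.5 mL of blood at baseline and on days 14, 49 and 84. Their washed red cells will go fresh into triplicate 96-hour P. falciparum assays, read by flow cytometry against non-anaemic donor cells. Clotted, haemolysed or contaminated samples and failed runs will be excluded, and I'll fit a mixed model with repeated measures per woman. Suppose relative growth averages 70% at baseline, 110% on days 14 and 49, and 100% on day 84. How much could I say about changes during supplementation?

P. falciparum grows poorly in iron-deficient red cells and well in young ones, so a rise as iron stimulates erythropoiesis makes sense. Could the exclusions create it? Clotting, haemolysis and failed runs mostly reflect handling, and losses would have to be heavy and strongly tied to growth to manufacture 40 points. Your model also uses each woman's remaining visits, so I wouldn't expect much distortion.

You could say that the cells' support for parasite growth rose during supplementation from 30% below donor levels to about 10% above on days 14 and 49, then settled at donor levels by day 84. Report that in vitro time course with confidence intervals and exclusion counts by visit.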